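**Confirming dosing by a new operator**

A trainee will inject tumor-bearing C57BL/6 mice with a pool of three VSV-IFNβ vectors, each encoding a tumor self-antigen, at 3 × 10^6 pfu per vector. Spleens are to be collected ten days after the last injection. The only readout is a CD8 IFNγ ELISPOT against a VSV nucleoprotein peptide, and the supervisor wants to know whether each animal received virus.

1. Keep the day 10 collection. Waiting until about day 30 matters when tumor antigens are being kept or dropped, because an anti-tumor response at a pooled dose can take weeks to become detectable. This check measures only the acute response to VSV itself, which is readily seen early and contracts afterward.

2. Include mice given buffer alone. They show how the assay reads in an animal that received no virus.

3. Plate purified CD8 cells with presenting cells, both with and without the viral peptide. The wells without peptide supply each animal's background.

4. Subtract background spots from peptide spots, multiply by 10^6, and divide by the number of CD8 cells plated. This puts all animals on one scale.

5. Examine each mouse separately, because a group average can hide a missed injection. Review the injection record for any animal that resembles the buffer group.

6. Record delivery as confirmed for every mouse clearly above the buffer controls, and close the check on the day 10 results.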